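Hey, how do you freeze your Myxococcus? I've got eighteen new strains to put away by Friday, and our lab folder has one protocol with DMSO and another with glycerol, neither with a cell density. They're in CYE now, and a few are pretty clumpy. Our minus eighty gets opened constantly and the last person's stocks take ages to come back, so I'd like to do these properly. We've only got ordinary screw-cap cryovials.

Either works, but I'd use glycerol at 20% final, and your cryovials are fine. Freezing plenty of healthy, growing cells matters more than the cryoprotectant.

1. Grow 10 mL of each in CYE at 32°C with good shaking to an OD600 of about 0.5 to 0.8. Dilute and regrow anything overgrown, since Myxococcus lyses readily in stationary phase. Allow four to five hours per doubling.
2. Disperse clumpy cultures by pipetting. Their OD will be unreliable, but small clumps freeze fine, and discarding them can select for less cohesive variants.
3. Spin at 5,000 g for ten minutes and resuspend in 2 mL of fresh CYE.
4. Mix in 1 mL of sterile 60% glycerol, split among three vials and put them straight into the minus eighty.
5. Keep one as the working stock and two at the back, ideally with one in another freezer. Repeated warming could well explain those slow old stocks.

To revive them, keep the vial on dry ice, scrape a generous chip onto CYE agar and allow three to five days at 32°C. Test each strain after a night frozen, and keep a backup plate at room temperature in the dark until it grows. If any won't grow properly in liquid by Friday, scrape fresh growth from a plate into CYE with 20% glycerol and freeze that.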